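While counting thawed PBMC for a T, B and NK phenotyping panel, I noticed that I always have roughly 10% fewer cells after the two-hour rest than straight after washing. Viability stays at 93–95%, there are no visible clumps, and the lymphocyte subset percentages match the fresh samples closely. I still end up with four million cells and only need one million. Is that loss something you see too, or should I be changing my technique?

A loss of about 10% over a two-hour rest is normal for thawed PBMC, and I wouldn't change your technique. Some cells damaged by freezing look viable straight after washing and then break up, monocytes stick to the plastic, and any extra spin or transfer costs a few more. The difference is also close to the error of a manual count.

Your viability is good, there are no clumps, and the match with fresh samples argues against selective loss of T, B or NK cells. With four times the cells you need, there is nothing to gain from chasing the rest.

Keep the rest time consistent, mix gently before sampling, and use the post-rest count to take your million cells. If you log recovery and viability for each thaw, a bad vial will stand out against your usual figures.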